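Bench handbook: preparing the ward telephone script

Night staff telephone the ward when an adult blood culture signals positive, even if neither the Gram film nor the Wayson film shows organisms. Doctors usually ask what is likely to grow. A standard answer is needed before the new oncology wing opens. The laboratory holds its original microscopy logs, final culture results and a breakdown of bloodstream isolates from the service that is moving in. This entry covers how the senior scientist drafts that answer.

1. Assemble at least a year of flagged cultures, with both film readings and the identification. Remove quality control bottles. Take readings from the original logs, since a Gram film reread after a positive Wayson can hide an initial miss.

2. Sort each organism group into three counts: G for visible on the first Gram film, W for found only after Wayson, and M for visible on neither. Give Candida albicans its own row, because it tends to account for most unseen yeasts.

3. Reconcile the totals. Every eligible culture with a blank first film must be rescued, missed or without growth. A gap means records have been lost or misclassified.

4. For every row, find the rescue rate W/(W+M), the double-miss rate M/(G+W+M), and its share of all M. Never substitute overall sensitivity. It can look nearly perfect while most yeasts overlooked on Gram are overlooked again on Wayson.

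5. Multiply each group's expected prevalence after the move by its double-miss rate, then divide by the sum of the products. This step decides the message. A group that is a tenth as common but missed twenty times as often supplies twice as many unseen isolates. Simply quoting the commonest bloodstream organisms would steer doctors towards staphylococci, which films seldom miss.

6. Examine the confidence intervals and pool earlier years if the leading group is uncertain, because double misses are scarce.

7. Work out the fraction of double-negative cultures that grow anything, so that the script separates the chance of growth from its likely identity.

Pending local results, say: "Most such bottles grow nothing. When they do grow, yeasts are the likeliest group, at roughly half, usually C. albicans. Two negative films do not exclude candidemia."

That proportion has a narrow evidence base. Do not extend it to children or other bottle systems without checking their records.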